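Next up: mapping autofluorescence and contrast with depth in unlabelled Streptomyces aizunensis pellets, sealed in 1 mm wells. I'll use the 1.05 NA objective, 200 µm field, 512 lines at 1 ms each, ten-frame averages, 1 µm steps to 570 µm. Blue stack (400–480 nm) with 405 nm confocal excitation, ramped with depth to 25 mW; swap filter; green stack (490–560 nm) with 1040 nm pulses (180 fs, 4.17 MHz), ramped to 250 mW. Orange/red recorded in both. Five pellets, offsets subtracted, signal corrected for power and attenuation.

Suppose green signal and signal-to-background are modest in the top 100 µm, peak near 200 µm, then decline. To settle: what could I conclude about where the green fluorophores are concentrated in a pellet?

Consider what each pellet receives before the green stack begins. Each plane takes about 5 seconds, so 570 planes mean nearly 50 minutes of 405 nm light. At a rough average of 10 mW, that is 30 J. The pinhole rejects out-of-focus emission, but the whole cone still gets excited, and your highest powers all pass through the upper layers.

Even spread over a square millimetre, that is about 3 kJ/cm². For a flavin-like absorber, with a cross-section of roughly 3 × 10⁻¹⁷ cm², it means around 100,000 excitations per molecule or more. A bleaching probability of only one in 100,000 would remove most of the signal, and flavins, likely contributors to your green channel, are not especially photostable. Deeper layers are shielded by the same attenuation that makes you ramp the power. Substantial bleaching of the top is therefore likely, and your corrections won't restore it. It would lower both signal and contrast there, producing a buried peak even in a uniform pellet.

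The deeper decline is also ambiguous. Scattering and aberration weaken the two-photon focus, while 250 mW, or 60 nJ per pulse, can generate out-of-focus background. Contrast would fall regardless of concentration, and signal would be very sensitive to your attenuation correction.

You could not conclude that the fluorophores are concentrated near 200 µm. That peak could easily be a bleached top combined with optical losses below. Acquire green first on fresh pellets, then repeat it after the blue stack, comparing the shallow layers at low power. If the peak appears in unexposed pellets and in a cut cross-section, you can call it real enrichment.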